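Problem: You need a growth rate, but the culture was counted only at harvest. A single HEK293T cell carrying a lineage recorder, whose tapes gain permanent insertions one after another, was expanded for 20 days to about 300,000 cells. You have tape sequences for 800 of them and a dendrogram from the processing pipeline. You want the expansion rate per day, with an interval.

Infer the topology and division times together from the tapes. Use SciPhy in BEAST 2 with per-tape editing rates, unequal insertion probabilities and the origin at 20 days. Budget up to a couple of weeks, or subsample randomly.

Do not freeze the dendrogram and refit its branches with the editing model. That can more than double apparent growth, possibly because misplaced cells force barely edited ancestors and pull divisions toward day zero.

If computing is short, build a UPGMA tree from order-aware distances, multiply all branches by 20/root height, and fit a birth-death-sampling model with those times fixed. This omits tree uncertainty, may date splits early, and may fail if tapes fill early or editing rates change.

Either way, estimate the sampling fraction. Fixing it at 800/300,000 can bias growth, so do that only as a comparison. Report r = birth rate − death rate with its interval.

Evidence for this advice is thin, so check each fit: exp(20r) should be near 300,000, and ln(2)/r should resemble your line's doubling time.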